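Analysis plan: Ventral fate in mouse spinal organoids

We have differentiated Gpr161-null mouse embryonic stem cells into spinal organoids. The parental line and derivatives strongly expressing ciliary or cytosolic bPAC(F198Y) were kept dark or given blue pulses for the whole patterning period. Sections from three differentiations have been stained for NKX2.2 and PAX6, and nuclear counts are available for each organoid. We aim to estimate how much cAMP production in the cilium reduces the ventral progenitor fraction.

The natural first analysis compares lit ciliary organoids with lit cytosolic ones, taking the latter as baseline. That could hide a real effect. In human GPR161-null forebrain organoids, sustained cAMP suppresses ventral fate whether ciliary bPAC, cytosolic bPAC or forskolin supplies it. The evidence is limited and mouse spinal tissue may differ, but we will regard the lit cytosolic group as treated until shown otherwise.

1. For each construct, we will calculate D = mean NKX2.2 fraction in darkness − mean fraction in light. PAX6 will be analysed separately.

2. We will estimate D(ciliary) − D(cytosolic), with a 95% confidence interval, as the construct-by-light interaction. Organoids will be the units and differentiation a blocking factor.

3. We will compare dark lines with the parent to detect leak, and lit with dark parents to detect effects of light itself.

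A positive D(ciliary) alone shows sufficiency, and an interaction interval spanning zero does not prove equal potency. If both constructs work, we will lower the light dose and measure cAMP in both compartments before claiming specificity.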